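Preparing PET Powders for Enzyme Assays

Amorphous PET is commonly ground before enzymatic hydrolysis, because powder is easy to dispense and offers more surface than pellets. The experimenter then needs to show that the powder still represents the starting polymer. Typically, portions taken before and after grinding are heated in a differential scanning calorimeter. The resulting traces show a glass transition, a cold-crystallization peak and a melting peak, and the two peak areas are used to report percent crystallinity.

Peak areas alone cannot establish equivalence. Grinding may immobilize chains without crystallizing them, moving material from the easily hydrolyzed mobile amorphous fraction (MAF) to the more resistant rigid amorphous fraction (RAF). A powder with no detectable crystallinity can thus have lost degradability. Because RAF adds nothing to the heat-capacity jump at the glass transition, the size of that jump reveals the change.

Record calibrated first heatings of ground and unground polymer in triplicate at 10 °C/min. At the transition midpoint, measure the separation of the extrapolated baselines in W/g and divide by 0.167 K/s to find ΔCp. With the melting enthalpy ΔHm and cold-crystallization enthalpy ΔHcc, calculate:

- Crystallinity, Xc = (ΔHm − |ΔHcc|)/(140 J/g)
- MAF = ΔCp/(0.405 J/(g·K))
- RAF = 1 − Xc − MAF

All three must agree with the unground polymer within measurement uncertainty. A batch that has exchanged MAF for RAF should be remade with liquid-nitrogen pre-freezing and cold milling. Evidence on how much change is tolerable remains thin, so set working limits by hydrolyzing cooled and uncooled powders sieved to the same size.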